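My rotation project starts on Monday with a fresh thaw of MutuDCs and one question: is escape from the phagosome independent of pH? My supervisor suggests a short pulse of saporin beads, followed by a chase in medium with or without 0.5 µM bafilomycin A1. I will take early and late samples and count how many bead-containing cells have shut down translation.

Continued shutdown would tempt me to answer yes too soon. MutuDC phagosomes turn slightly acidic even with this much bafilomycin, and saporin still leaves them. With ammonium chloride, measured escape vanishes, though whether it does so through pH or a side effect is an open question.

Experience varies from lab to lab, so I will chase with each drug separately and monitor our cells throughout using calibrated pHrodo beads that can resolve a mild drop. I will reserve the words "pH-independent" for escape that continues in demonstrably neutral phagosomes.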